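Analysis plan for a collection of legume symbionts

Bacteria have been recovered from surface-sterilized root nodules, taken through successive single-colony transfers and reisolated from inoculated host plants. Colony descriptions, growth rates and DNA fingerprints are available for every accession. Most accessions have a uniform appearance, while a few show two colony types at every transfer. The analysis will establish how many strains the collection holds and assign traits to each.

An isolated colony can grow from several different cells stuck together, and one nodule can house several kinds of bacteria. Two types may thus persist through every transfer without belonging to one strain. We will list these accessions as "purity unresolved" until their cells have been dispersed and the descendants tested.

For each, one colony will be suspended in buffered sodium deoxycholate and vortexed for five minutes at full speed. Support for this treatment is limited and the dose is unsettled, so we will screen low concentrations against buffer alone. We will accept only a concentration that leaves both types alive, since losing one would resemble purification.

Dilution plates will be held for a week or longer to capture slow growers. Several colonies of each type will then be checked for constant morphology, repeatable BOX-PCR profiles, 16S rRNA identity and nodulation, with uninoculated plants as controls.

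Stable, genetically distinct lines will count as separate strains, even within one species, and their traits will be measured afresh. Dimorphism will be considered for genetically matched types, particularly those that reappear after dispersal.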